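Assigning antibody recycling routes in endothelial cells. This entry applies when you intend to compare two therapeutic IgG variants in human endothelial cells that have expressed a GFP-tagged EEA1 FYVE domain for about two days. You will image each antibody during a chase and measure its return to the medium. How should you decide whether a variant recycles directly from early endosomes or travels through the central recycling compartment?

Possible problem: The marker may alter the routes being compared. In Balb 3T3 fibroblasts, the PI3P probes 2xFYVE and p40phox PX abolish the central Rab11a compartment. They may shield the lipid from proteins that assemble it, or they may reshape endosomal membranes by coating them densely. Your domain binds the same lipid, although its effect in endothelium could differ.

Misleading checks: Affected fibroblasts release transferrin normally, and dimmer ones still lose central transferrin receptor. Neither normal efflux nor faint fluorescence clears the marker.

Test: Under your working conditions, give labelled transferrin for 45 minutes, fix, and stain Rab11a. By confocal, count how many of a few dozen expressing cells, across all intensities, concentrate each marker beside or below the nucleus. Do the same for untransfected neighbours, GFP alone, and a version of your domain that cannot bind PI3P.

Action: If the marker reduces clustering, try cutting expression time or level and repeat the test. Assign routes once images agree with controls. If they never do, compare the antibodies in untransfected cells immunostained for endogenous EEA1.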